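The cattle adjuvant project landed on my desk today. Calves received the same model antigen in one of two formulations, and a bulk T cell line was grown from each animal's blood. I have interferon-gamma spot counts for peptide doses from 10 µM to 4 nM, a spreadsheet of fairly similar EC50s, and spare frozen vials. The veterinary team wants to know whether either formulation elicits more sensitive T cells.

These lines contain many clones, so similar midpoints only tell me that their majorities are alike. A sensitive minority would leave a low tail, which our range and fits could hide. I'll thaw the spares, dilute to 10 pM and compare groups on each line's lowest dose giving at least twice background before subtraction, fixing that rule now. Bigger responses also stay detectable further down, so I need comparable backgrounds and tails that survive scaling to each maximum. Support for this readout is thin, so I'll repeat any titration showing a tail.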